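When you model signaling through a multisite calcium sensor at limiting calcium over seconds or less, an equilibrium shortcut that tracks only the fully loaded sensor can predict far more activation than detailed kinetics. This happens in well-mixed models of calmodulin activating monomeric CaMKII. The shortcut calculates fully loaded calmodulin (CaM4) from an Adair-Klotz equation and lets only CaM4 bind kinase. With 10 µM calcium, 30 µM calmodulin and 80 µM kinase, it predicts about 100 times more autophosphorylation at one second than a kinetic model that follows each calmodulin lobe.

The kinetic model probably gives less because both lobes are rarely full together. Its N-lobe loads and empties quickly, its C-lobe fills slowly, and the commonest kinase-bound form has only the C-lobe loaded. But the gap belongs to the whole shortcut, which also assumes four-ion cooperativity and omits partly loaded complexes. Mismatched binding constants or different handling of calcium depletion could also produce a large gap, even if equilibrium were a fair assumption.

Adopt the kinetic scheme whole before varying its parts. Write mass-action equations for nine calmodulin states, with zero, one or two ions per lobe, both free and kinase-bound, constrained by microscopic reversibility and dissociation data. Let paired subunits phosphorylate at about 1 per second with CaM4, and 10 to 20 times slower with one loaded lobe. If calcium is a finite addition, conserve it across all species. For a cheaper model, keep the kinetics but load each lobe's two ions together. This four-state version stays within about twofold of the nine-state one.

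To diagnose a gap, match both models' calcium affinities and kinase rate constants, and feed the shortcut the kinetic model's free-calcium time course. If the gap disappears, calcium accounting or constants caused it. If it persists even with all partly loaded kinase complexes removed from the kinetic model, the equilibrium assumption is implicated.

Expect large gaps at roughly 1–30 µM calcium and disagreement up to about 50 µM, especially within five seconds. These are differences between models, so compare with measured autophosphorylation before trusting either one's absolute output. Don't assume that the size carries over to clamped calcium, pulses, other protein concentrations or holoenzymes.

Above about 100 µM calcium, kinase-bound CaM4 dominates autophosphorylation, but check the shortcut there too. A CaM4-only model suffices for preloaded calmodulin in sustained saturating calcium. The equilibrium equation also holds for calmodulin alone at equilibrium with known free calcium. When calcium is limiting and the readout is fast, use lobe-resolved kinetics unless the shortcut, run as you intend to use it, agrees at your readout time.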